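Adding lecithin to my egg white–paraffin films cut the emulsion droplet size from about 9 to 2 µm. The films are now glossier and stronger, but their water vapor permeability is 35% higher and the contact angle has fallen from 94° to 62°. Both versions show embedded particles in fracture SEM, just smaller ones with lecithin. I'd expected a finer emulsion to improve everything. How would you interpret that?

Most likely, you have lost a wax-rich skin that repelled water and dulled the surface. Droplets of 9 µm cream roughly twenty times faster than 2 µm ones, so paraffin may have segregated while the original films dried. Embedded particles don't exclude this, because fracture SEM mainly shows relief and can miss wax layers.

The lecithin may also have made the film more hydrophilic. Smaller particles improve gloss and strength, but their polar lecithin coating can provide a route for water, and you now have about 4.5 times the interfacial area.

To separate them, recast both with Sudan III in the paraffin and examine cross-sections by light microscopy at about 200×, ideally with differential interference contrast. Dyed surface bands that disappear with lecithin support a lost skin. Check contact angles and surface SEM on both faces of each film. Wax can also collect underneath, so matching angles don't prove even dispersion. Then cast wax-free films with and without lecithin, which also help exclude optical edge effects. Higher permeability with lecithin there points to a direct effect. Keep thickness, conditioning and cup orientation matched.

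For the next batch, try a quarter and a half of your lecithin dose, homogenizing harder to compensate. If the skin was responsible, aim instead for intermediate droplets and slower drying. Keep the mixture above the paraffin's melting point while emulsifying, but watch for egg white aggregation near 60 °C. If neither restores the barrier, keep the stronger film and add a thin paraffin topcoat.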